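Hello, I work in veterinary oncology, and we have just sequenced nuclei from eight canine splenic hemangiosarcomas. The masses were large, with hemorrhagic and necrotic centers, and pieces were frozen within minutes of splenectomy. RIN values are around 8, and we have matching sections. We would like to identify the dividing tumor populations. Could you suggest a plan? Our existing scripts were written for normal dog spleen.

First, raise your scripts' mitochondrial limit to around 50%. In masses like these, death within the animal can leave nuclear profiles rich in mitochondrial transcripts. A healthy-tissue limit of 5% might strip out much of the tumor, dividing cells included.

Next, cluster and search the mitochondria-rich groups for endothelial markers, MKI67 and copy-number changes. Retain identifiable populations if cleaved caspase-3 staining supports death in the tissue, and reject low-complexity groups with no identity. Because this limit is borrowed from sparse human evidence, check your conclusions under strict filtering too.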